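When removing something changes a result, how do you know what else you removed? Immunologists inject clodronate liposomes into a mouse's abdomen to kill the macrophages there. The liposomes also drain into the blood and kill most liver macrophages, whose work may then be credited to the abdominal cells. Any tool with two effects invites this mistake.

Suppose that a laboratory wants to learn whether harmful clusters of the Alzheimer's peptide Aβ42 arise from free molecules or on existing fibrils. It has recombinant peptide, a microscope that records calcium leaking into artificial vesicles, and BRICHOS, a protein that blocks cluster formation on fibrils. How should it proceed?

Adding BRICHOS and seeing what vanishes would repeat the immunologists' gamble. Fibril surfaces are the intended target, like the abdomen, but finished clusters, like the liver, are hit as well. Fibrils would get too much blame.

When more activity vanishes than slower formation can explain, suspect neutralisation. BRICHOS silences the most damaging clusters although they arise mainly from free molecules, and only partly reduces the milder ones that fibrils really produce. The laboratory should therefore count large and small leaks separately over time. Clusters made on fibrils should accumulate as fibrils grow, dominate when 2% ready-made fibrils are added at the start, and decline under an unrelated blocker. It should name their source only when those tests agree.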